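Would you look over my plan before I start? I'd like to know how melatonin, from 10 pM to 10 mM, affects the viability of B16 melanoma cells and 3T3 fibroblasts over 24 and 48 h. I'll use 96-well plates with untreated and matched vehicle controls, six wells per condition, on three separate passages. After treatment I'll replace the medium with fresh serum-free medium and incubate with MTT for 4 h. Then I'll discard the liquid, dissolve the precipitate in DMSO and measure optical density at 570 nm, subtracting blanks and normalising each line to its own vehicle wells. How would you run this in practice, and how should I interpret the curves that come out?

The natural reading is that less purple formazan means fewer metabolically active cells, so a curve falling below 100% of vehicle shows inhibition by melatonin.

That could be undone if melatonin added its own absorbance and made the high-dose wells look healthier than they are. But its indole ring absorbs in the ultraviolet, around 280 nm, and essentially not at all at 570 nm. You also remove the treatment medium before adding MTT and discard the liquid again before adding DMSO, so very little drug reaches the reader. It won't inflate your signal.

In practice, I'd seed roughly 2,000 to 5,000 cells per well, choosing a density that leaves controls subconfluent at the end, and let them attach overnight. Use separate plates for 24 and 48 h, fill the edge wells with PBS, and keep solvent constant across doses. Tenfold steps suit the low range, with 1, 2.5, 5 and 10 mM at the top, where you'll need to dissolve the drug carefully. Use MTT at 0.5 mg/mL, aspirate gently, and shake with 100 to 150 µL of DMSO until the crystals disappear.

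Average the six wells, treat the passages as n = 3, and plot percentage of vehicle against log concentration. Fit an IC50 only where the curve crosses 50%. A leftward shift marks the more sensitive line, and a deeper fall at 48 h suggests a cumulative effect on growth or survival. The ordinary reading holds, and you can go ahead as planned.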